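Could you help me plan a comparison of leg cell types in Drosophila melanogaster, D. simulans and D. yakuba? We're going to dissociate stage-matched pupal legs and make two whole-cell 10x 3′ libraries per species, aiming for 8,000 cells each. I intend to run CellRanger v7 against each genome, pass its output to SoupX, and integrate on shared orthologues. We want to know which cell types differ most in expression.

Settle the cell calls before correcting anything. CellRanger v7 routinely returns more pupal leg cells than expected, and the additional low-UMI barcodes can drive up SoupX's estimate. Overcorrection in some libraries could then pass for a species difference.

For each of the six libraries, compare the default estimate with estimates from the 8,000, 9,000 and 10,000 highest-count barcodes. Also see whether the barcodes left out express distinctive markers.

Where the estimate declines and flattens, and nothing distinguishes those barcodes, rerun with `--force-cells=9600`. The log-UMI histogram should keep a reduced low peak. If it doesn't, try 11,200.

Where they do have distinctive markers, they may be a cell type you want, so try retaining them first, with contamination estimated from confident cells. Leave consistently low libraries uncapped, and examine consistently high ones for real contamination or unsuitable estimation markers.

Remove unwanted low peaks at each library's trough, and exclude cells below 450 genes or above 10% mitochondrial reads. Then integrate the corrected matrices.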